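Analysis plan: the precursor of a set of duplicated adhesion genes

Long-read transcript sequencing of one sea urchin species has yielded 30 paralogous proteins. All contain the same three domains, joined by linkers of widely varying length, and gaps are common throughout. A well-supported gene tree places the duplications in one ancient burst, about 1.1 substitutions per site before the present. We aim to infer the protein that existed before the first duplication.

We will align with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which suits multiple domains and deep targets. Feeding our gene tree to PAGAN or Clustal Omega could worsen the precursor even while improving later nodes. PRANK gains from that tree, so guided PRANK will provide the comparison.

Both untrimmed alignments will undergo marginal reconstruction with likelihood-based indels on the gene tree. We will flag conflicts and excess length, because underalignment appears more damaging than overalignment. As these preferences are unproven for real proteins, simulations on our tree, scored at the root, will decide close calls.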